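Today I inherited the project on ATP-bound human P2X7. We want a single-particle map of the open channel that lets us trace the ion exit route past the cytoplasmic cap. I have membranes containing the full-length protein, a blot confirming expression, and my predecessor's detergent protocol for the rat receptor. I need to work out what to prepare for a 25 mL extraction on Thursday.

My question depends on cytoplasmic density, which is exactly what copying the rat recipe puts at risk. Its 8 mM cholesteryl hemisuccinate (CHS) is enough for rodent P2X7, but the human protein needs more. I could end up with a respectable ectodomain and pore, and almost nothing beneath them.

I will therefore solubilize with 17 mM CHS and 40 mM dodecyl maltoside (DDM). For my volume, that means 259 mg CHS Tris salt and 510 mg DDM. Our 10:1 premix cannot supply that ratio, so I will sonicate a fresh stock until it dissolves. The columns need no extra sterol, so I will use 1 mM DDM with 0.2 mM CHS for affinity and 0.5 mM DDM for sizing.

Nobody has established the best concentration, so I will classify an early dataset in 3D and count the share of complete particles. If it is low and my protein is uncleaved, I will reconsider CHS first. I won't judge by visible sterol molecules, since the open state may show none even in a good preparation.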